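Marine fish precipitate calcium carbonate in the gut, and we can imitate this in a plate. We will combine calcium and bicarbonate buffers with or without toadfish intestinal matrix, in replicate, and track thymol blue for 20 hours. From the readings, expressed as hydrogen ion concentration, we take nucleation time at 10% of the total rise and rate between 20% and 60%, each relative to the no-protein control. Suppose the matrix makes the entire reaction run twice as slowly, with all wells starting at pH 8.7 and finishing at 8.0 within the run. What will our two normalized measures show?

Free hydrogen ion concentration is not directly proportional to the amount of mineral formed, because the buffers absorb nearly all the protons released and their capacity changes with pH. Our 10% threshold therefore need not mark 10% of the precipitation. This could distort the comparison if the wells covered different pH ranges or had substantially different buffering. Here we use the same buffers and have the same starting and finishing pH, so each threshold represents the same stage of the reaction in every well.

We can see this by putting in the numbers. From pH 8.7 to 8.0, hydrogen ion concentration rises from about 2 to 10 nM. We read nucleation time at about 2.8 nM and measure the rate between about 3.6 and 6.8 nM. Since every well finishes within the run, we see the full rise in each and use these same levels throughout.

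Slowing the entire reaction twofold simply stretches the curve along the time axis. If, for illustration, the control reaches 2.8 nM at two hours, the matrix wells reach it at four. If the control climbs from 3.6 to 6.8 nM in two hours, the matrix wells need four, and the slope falls from 1.6 to 0.8 nM per hour.

We will therefore obtain a normalized nucleation time of 2 and a normalized rate of 0.5, or 200% and 50% of the no-protein control.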